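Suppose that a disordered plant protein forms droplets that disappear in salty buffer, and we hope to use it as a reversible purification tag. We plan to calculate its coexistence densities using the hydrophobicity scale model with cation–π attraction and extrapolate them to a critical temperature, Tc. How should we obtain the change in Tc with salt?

The densities arise from U = U_HPS + U_cation–π + χU_DH, where χ weights the screened Coulomb energy. Complete screening removes that energy, so Tc(χ = 1) − Tc(χ = 0) measures the shift it would produce.

For full-length FUS, this difference is statistically zero, despite real dissolution at intermediate salt. Setting χ = 2 gains little, while χ = 4 raises Tc about 4% and provides its empirical low-salt reference.

The tag may differ, so estimate its difference from replicate slabs. If it is clearly positive, begin at χ = 1. If it vanishes, try χ = 4 first, with the screening length fixed.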